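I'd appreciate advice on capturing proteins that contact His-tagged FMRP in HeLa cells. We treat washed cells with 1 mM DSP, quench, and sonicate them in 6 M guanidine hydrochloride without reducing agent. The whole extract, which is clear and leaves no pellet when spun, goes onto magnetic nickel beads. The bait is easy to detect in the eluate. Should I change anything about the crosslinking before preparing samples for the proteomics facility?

A pulldown can only report on material that reaches the beads. This matters for FMRP when crosslinked cells are opened with mild detergent and then centrifuged. Under those conditions, millimolar DSP can leave most of the bait in the debris, probably as linked RNA-protein networks, and roughly 10 µM is a better starting point.

Your sonication in guanidine leaves nothing to pellet, and the entire extract meets the beads. That route of loss is absent, so keep your conventional 1 mM dose.

1. Dissolve DSP in dry DMSO just before use, and treat the cells in PBS at room temperature for 30 minutes.
2. Add Tris, pH 7.5, to 20 mM and wait 15 minutes.
3. Extract and capture as you do now. Leave reducing agents out until elution, since they would cut the crosslinks holding the partners to your denatured bait.
4. Submit at least three replicates, along with identically treated cells lacking the tagged protein.

Score enrichment against those controls, bearing in mind that some hits may be attached through another protein.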